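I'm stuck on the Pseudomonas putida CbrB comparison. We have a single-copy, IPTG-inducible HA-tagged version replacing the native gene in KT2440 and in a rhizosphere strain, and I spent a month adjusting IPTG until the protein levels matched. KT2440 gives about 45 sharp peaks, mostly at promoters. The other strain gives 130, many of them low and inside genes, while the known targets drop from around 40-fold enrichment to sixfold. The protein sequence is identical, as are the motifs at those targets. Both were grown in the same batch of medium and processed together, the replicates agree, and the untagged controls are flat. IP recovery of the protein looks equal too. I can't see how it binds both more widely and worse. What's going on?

My best bet is that CbrB is less phosphorylated in the rhizosphere strain. You matched abundance, but phosphorylation depends on CbrA and the cell's carbon/nitrogen balance, which can differ in identical medium. Less cooperative binding at targets could leave more protein on weak sites. Those sites also gain read share when strong ones fade, so binding may not really have widened.

Only some regulators behave this way, so check both strains on Phos-tag gels, using cold, unboiled extracts and a heated control. Measure crcZ RNA and run ChIP-qPCR as percent input at two targets and three new sites, comparing succinate with a poorer carbon source such as oxaloacetate. Test both strains at current and fourfold higher IPTG, which may strengthen targets but raise background. If activation restores the sharp pattern, compare strains at matched activity, site by site, separating promoter from non-promoter peaks. Otherwise, compare cbrA sequences and try swapping in KT2440's allele.

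If phosphorylation and crcZ are normal, suspect competing proteins or accessory DNA soaking up CbrB. Map to the isolate's own genome and see where the extra peaks fall.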